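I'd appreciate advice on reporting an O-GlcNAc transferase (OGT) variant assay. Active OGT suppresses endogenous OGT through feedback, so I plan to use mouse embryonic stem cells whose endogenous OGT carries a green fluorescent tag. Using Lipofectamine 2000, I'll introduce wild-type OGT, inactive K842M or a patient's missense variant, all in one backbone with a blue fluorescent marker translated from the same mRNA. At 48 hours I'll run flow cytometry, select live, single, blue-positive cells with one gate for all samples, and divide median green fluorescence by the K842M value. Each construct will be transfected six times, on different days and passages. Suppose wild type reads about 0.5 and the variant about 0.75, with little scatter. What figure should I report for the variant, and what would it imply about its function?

The obvious reading is that the variant retains about half of the wild-type effect. K842M defines no activity at 1.0, wild type lowers the signal by 0.5, and the variant lowers it by 0.25. Its relative activity in this assay is therefore (1 − 0.75)/(1 − 0.5), or about 50%.

That reading could fail if the variant plasmid simply delivered less OGT to the cells. However, you analyse only blue-positive cells, so a lower transfection rate mainly changes how many cells you count. The marker is translated from the same mRNA as OGT, so the common gate selects cells that are expressing the construct above the same threshold. Expression can still vary within that gate, but plasmids sharing a backbone and differing at one codon have little reason to differ consistently by enough to halve the response. Six transfections on different days with little scatter also make chance variation in delivery an unlikely explanation, and the blue intensities you already collect will show how closely expression matches.

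Equal mRNA does not guarantee equal protein, since a missense change can destabilise OGT. That would be a real defect of the variant, though, and would properly count as lost function. The assay measures the combined effect of stability, catalysis and substrate recognition in cells, and feedback need not scale linearly with enzyme activity, so the percentage describes reporter suppression and should not be presented as a catalytic rate.

The straightforward reading holds. Report normalised green fluorescence of 0.75, against 0.50 for wild type, corresponding to about 50% of wild-type suppression. Calculate that percentage within each day's experiment and give the mean and confidence interval across the six. The variant shows a partial loss of function, being clearly impaired while retaining activity above the inactive control.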